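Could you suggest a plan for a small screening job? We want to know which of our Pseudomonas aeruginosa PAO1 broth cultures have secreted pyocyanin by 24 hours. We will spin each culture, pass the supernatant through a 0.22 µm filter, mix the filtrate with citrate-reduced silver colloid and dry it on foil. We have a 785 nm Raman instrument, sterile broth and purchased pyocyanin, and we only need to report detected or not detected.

Your plan suits the question, so run it as an ordinary SERS identification.

Harvest time complicates band assignment when washed cells are dried with the silver. PAO1 prepared that way is dominated by pyocyanin at 6 hours, yet shows little at 24 hours despite blue-green broth. Your filter removes the cells, and the dissolved pigment is exactly what you want to measure. You therefore need no harvest series or last-wash control.

Collect the cultures at 24 hours, then spin and filter as intended. Mix each filtrate with colloid in the same proportions, spot equal drops on foil and let them dry. Prepare sterile broth as the blank, and add purchased pyocyanin to another portion of broth as the reference.

Measure several positions on each dried ring with the same laser power and exposure. Correct the baselines, average the spectra for each culture and compare the whole band pattern with the reference. Report secreted pyocyanin as detected wherever that pattern stands clear of the broth blank.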